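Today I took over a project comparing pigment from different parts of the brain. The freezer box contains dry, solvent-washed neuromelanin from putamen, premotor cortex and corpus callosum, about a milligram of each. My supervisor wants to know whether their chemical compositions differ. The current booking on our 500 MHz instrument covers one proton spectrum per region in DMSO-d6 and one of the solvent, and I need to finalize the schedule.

I should extract each region's pellet three or four times in succession and measure diffusion before comparing any peaks. With only about a twentieth of the pigment dissolving, traces carried through isolation could pass for regional differences. The solvent spectrum would tell me nothing about them, so I need a longer booking.

Each round will take 48 hours of very slow stirring in 0.7 mL of fresh DMSO-d6. That suffices without sonication, whose effect on the pigment is unknown. After centrifuging, I will measure only clear supernatant and return the pellet to new solvent. I will use WATERGATE and 1.5 Hz broadening. Starting from the 8,000 scans suitable at 400 MHz, I will adjust for signal-to-noise at 5.1 ppm and then fix the settings.

Whatever washes out stays out of my comparison. I expect that to include the aromatic 7.2 ppm peak and the probable protein peaks at 3.7, 4.6 and 5.5 ppm. Dolichol should remain at 1.6, 2.0 and 5.1 ppm, although it may not dominate in corpus callosum.

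My water-suppressed DOSY will begin with 200 ms for diffusion, 2 ms gradients and 32 strengths. I will flag signals moving faster than 5.1 ppm, checking especially 6.5, 8.2 and 8.5 ppm. COSY and HSQC should tie 5.1 ppm to 2.0 ppm and to carbon near 125 ppm, leaving the saturated chains at 0.85 and 1.2 ppm separate.

Each diffusion coefficient D gives a spherical radius r = kT/(6πηD) and molar mass M = (4/3)πr³ρN, where k and N are Boltzmann's and Avogadro's constants. With T = 298 K, η = 0.0022 Pa·s and an assumed ρ = 1,000 kg/m³, I anticipate roughly 1.4–52 kDa. Free dolichol, at 1.3 kDa, overlaps the bottom of that range, and persistence cannot prove bonding.

My conclusions will concern lipids rather than melanin content. The solubility estimate rests on one brain region, so I will watch signal strength in each and, if enough remains, check the solids by high-resolution magic-angle spinning NMR.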